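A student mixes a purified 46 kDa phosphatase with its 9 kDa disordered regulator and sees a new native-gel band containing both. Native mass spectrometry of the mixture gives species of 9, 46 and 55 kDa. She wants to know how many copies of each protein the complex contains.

**What is the usual approach, and when does it fail?** One matches summed masses to the observed size. On gels, disordered proteins can slow complexes or co-migrate as self-oligomers, so assignments require purified components and complexes as standards.

**Does that problem affect her measurement?** No. Mass spectrometry measures mass independently of gel migration, so addition works.

**What should she report?** The complex contains one copy of each, since 46 + 9 = 55. Gel behavior varies among labs, so she should check this preparation's position before using it to identify bands elsewhere.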